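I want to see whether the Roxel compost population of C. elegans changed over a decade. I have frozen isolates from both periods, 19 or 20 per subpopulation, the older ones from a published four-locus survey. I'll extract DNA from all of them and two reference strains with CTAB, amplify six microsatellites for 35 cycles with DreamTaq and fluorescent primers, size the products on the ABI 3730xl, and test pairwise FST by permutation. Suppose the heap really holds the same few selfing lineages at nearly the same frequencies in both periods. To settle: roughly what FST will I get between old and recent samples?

The older isolates already have published genotypes, and microsatellite calls do not always transfer between laboratories. Dye labels, size standards, instruments and the extra A added by Taq can shift apparent fragment length, so some of your repeat numbers could disagree with the earlier survey. Could that make an unchanged population look different?

It could if the old sample were represented by published calls and the recent sample by yours, because one allele might then carry two labels, one for each period. Here, however, every isolate is being extracted, amplified and sized afresh by the same method. Any shift applies to that allele in both periods, and FST depends on allele frequencies, whatever the alleles are called. The two reference strains also anchor sizes between runs. A disagreement with the published numbers would therefore leave your comparison intact.

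With the same lineages at nearly the same frequencies, almost all the variation lies within each period, and the true FST is close to zero. Your estimate will scatter around that value through sampling. Selfing makes the isolates nearly homozygous, so 20 worms supply about 20 independent allele copies. It also keeps the six loci travelling together, so you are effectively counting lineages, and whole isolates are the units to permute.

For a few reasonably common lineages, the sampling scatter is on the order of one divided by the sample size, or roughly 0.05. The Weir and Cockerham estimator can come out slightly negative, which simply means no detectable differentiation.

Expect an FST of about zero, usually between roughly −0.05 and 0.05 and occasionally reaching 0.1 or a little more. The permutation test should be nonsignificant, apart from about one comparison in twenty by chance, consistent with the same lineages persisting in the heap over the decade.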